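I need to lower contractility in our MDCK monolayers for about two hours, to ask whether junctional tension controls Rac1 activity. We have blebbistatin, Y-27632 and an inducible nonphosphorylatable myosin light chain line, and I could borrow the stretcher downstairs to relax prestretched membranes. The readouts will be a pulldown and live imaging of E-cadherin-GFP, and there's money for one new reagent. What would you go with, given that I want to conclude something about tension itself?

I'd borrow the stretcher and use myosin inhibition as the comparison. Myosin II can bind and inhibit Dbl-family GEFs, including βPIX, and inactivating it can release them. Blebbistatin, Y-27632 and the light chain mutant could therefore all raise Rac1 independently of junctional tension, so their agreement wouldn't settle your question. This isn't consistent across systems and may not apply in MDCK.

Grow monolayers on coated membranes prestretched by 10 to 15%, then release them, alongside held and never-stretched controls. Cells rebuild tension, so take pulldowns at about 5, 15, 30 and 120 minutes, lysing quickly on ice. Pilot the tension drop first using recoil after junction ablation, or junctional vinculin as a proxy. If it recovers early, try releasing in steps.

Spend the money on para-aminoblebbistatin, starting at 25 to 50 µM, because ordinary blebbistatin is phototoxic and inactivated under GFP illumination. Y-27632 affects other ROCK targets, and induction is too slow for a clean two-hour window.

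If release and drug shift Rac1 similarly, tension is a good explanation. If only the drug raises it despite comparable relaxation, suspect GEF release, and check whether less myosin II coprecipitates with βPIX after treatment. Membrane release also unloads focal adhesions and crowds cells, so repeat it in sparse cultures before calling the effect junctional.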